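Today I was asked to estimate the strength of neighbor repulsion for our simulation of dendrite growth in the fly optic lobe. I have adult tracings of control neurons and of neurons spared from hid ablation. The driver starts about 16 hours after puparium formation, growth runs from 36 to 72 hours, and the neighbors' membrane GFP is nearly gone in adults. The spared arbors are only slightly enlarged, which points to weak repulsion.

Hid can take days to remove pupal neurons, leaving roughly half their membrane signal two days after onset. If I model those neighbors as absent, I may underestimate repulsion.

That fraction is uncertain, so I need images at 36, 54 and 72 hours, including an earlier driver even if adult loss matches. I will divide GFP by neuropil counterstain in matched regions and calculate loss as 1 − mean ablated ratio / mean same-age control ratio. Then I will fit arbors from whichever driver clears most during growth without disrupting the tissue, allowing for what remains.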